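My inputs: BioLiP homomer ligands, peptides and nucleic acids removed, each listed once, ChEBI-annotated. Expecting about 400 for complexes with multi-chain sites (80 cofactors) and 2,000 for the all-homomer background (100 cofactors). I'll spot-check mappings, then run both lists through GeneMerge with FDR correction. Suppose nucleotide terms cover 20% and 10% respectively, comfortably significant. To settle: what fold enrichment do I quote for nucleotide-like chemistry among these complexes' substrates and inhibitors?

Cofactors are still in both lists, and they make up 20% of the multi-chain set (80/400) but only 5% of the background (100/2,000). Many, including NAD, NADP, FAD, FMN and coenzyme A, carry nucleotide terms in ChEBI. The obvious figure of 20%/10% = 2-fold therefore describes all ligands, whereas my claim concerns substrates and inhibitors.

The overlap could be large enough to matter. There are only 80 nucleotide-annotated ligands in the multi-chain set and 200 in the background. Removing cofactors leaves 320 and 1,900 ligands. These rough scenarios assume that the same share of cofactors is nucleotide-like in both lists:

- If a quarter are, the comparison becomes 60/320 against 175/1,900, or about 2.0-fold.
- If half are, it becomes 40/320 against 150/1,900, or about 1.6-fold.
- If three quarters are, it becomes 20/320 against 125/1,900, or about 0.95-fold, which is no enrichment.

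Haems, iron-sulfur clusters and pyridoxal phosphate are not nucleotides, but the many nicotinamide, flavin and CoA variants make a substantial share plausible. The same headline percentages could thus hide anything from the full effect to none. FDR correction and mapping checks won't separate these cases, because the annotations can be correct and the enrichment real while cofactors supply much of it.

I will remove cofactors from both lists using one definition, deciding beforehand how to treat dual-role compounds such as ATP, and rerun GeneMerge with FDR correction. If a and b are the nucleotide-annotated cofactors in the multi-chain and background lists, the figure to quote is [(80 − a)/320] divided by [(200 − b)/1,900], with its counts and new adjusted p-value.

Until then, I have no fold enrichment for substrates and inhibitors. The 2-fold figure can be quoted only for all ligands, cofactors included.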